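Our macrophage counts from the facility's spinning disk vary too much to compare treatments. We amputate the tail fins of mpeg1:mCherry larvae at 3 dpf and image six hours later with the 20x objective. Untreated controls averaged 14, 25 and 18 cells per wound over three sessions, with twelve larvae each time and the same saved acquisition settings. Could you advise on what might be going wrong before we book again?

My best bet is that the cuts differ between sessions. You can check much of this in your existing images before booking again.

1. Compare cut position relative to the notochord. Nicking it provokes a stronger response, so look for damage in the session averaging 25. Have one person cut just beyond its tip with a fresh blade.
2. Check whether larval stage or timing differed. Clutches vary in macrophage number, and cooling slows development and recruitment. Keep larvae at 28.5°C and stagger cuts so each is imaged within 15 minutes of the six hour mark.
3. Have one person recount all 36 larvae blind, within 200 µm of the cut. If the means converge, scoring was the problem. Step through the slices, since projections merge touching cells.
4. Look for dim cells or truncated stacks in the session averaging 14. Saved settings don't guarantee equal laser output, mounting depth or transgene brightness. Cover the full tail thickness, use the same type of cross, and ask for the facility's laser power records.

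Some variation will remain, so split each clutch between control and treatment in every session, and include session as a block in the analysis. If cutting proves consistent, go ahead with about 20 larvae per group over at least three sessions. A treatment effect can be reproducible even when the baseline moves.

The gl23 mpeg1:mCherry line can also label some neutrophils. That is unlikely to explain a swing this large, but if your treatments could affect neutrophils, cross in mpx:GFP and exclude cells filled with both colours.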